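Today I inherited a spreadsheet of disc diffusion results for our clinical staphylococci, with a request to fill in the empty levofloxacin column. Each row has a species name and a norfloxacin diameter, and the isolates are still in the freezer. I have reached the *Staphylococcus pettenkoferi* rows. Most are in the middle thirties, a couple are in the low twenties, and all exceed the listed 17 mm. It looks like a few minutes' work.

Those low twenties need explaining before I fill anything down. With about 36 mm being normal here, resistance can take away a third of the diameter without crossing the genus-wide line. I will leave those cells pending, revive the isolates and measure levofloxacin minimum inhibitory concentrations, counting values above 1 mg/L as resistant under EUCAST version 15. My provisional rule is to test everything under 30 mm. Since that figure has not been validated, I will include some isolates with large zones and plot both measurements together.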